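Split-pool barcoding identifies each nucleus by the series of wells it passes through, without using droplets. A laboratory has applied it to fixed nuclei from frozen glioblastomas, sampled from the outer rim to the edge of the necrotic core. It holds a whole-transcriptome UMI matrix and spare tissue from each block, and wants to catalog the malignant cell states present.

Consider what a barcode labels. It marks nuclear RNA and anything that stays attached to the nucleus through the wells. If a profile contains M mitochondrial UMIs and N other UMIs, its mitochondrial percentage is p = 100 × M / (M + N).

A clean nucleus has no mitochondria, so p should approach zero. This motivates the customary 5% limit. However, either poor isolation or cell death within the tumor can raise p, whichever way barcodes are delivered. Since p cannot separate these causes, a strict limit can erase whole dying regions along with their malignant cells. The decision needs other evidence, and the nuclei must be retained until it is available.

The procedure follows from this.

1. Check degradation independently, preferring blocks with RIN of 7 or more, and reserve neighboring sections.
2. Correct ambient RNA, exclude doublets, and adapt starting floors of 500 UMIs and 300 genes to your libraries.
3. Reject only profiles with p above roughly 50. Tabulate each sample's would-be losses at 5, 10 and 20.
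4. Regress out p in SCTransform and cluster, initially without integration, which can erase patient differences.
5. Label any remaining high-p group and subcluster it. Use lineage markers, proliferation genes and inferred copy number to learn what it contains.
6. Seek evidence that bypasses isolation. Cleaved caspase-3 in adjacent sections and a sharply outlined high-p zone in spatial transcriptomics point to death in the tissue.
7. Retain supported populations, remove low-complexity groups lacking a lineage, and build the catalog with and without high-p nuclei.

This reasoning does not fix the ceiling at 50%. That value is a thinly tested precedent from thyroid cancer, so check it against your own distributions and sections. If p instead tracks preparation quality, strict filtering is justified.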